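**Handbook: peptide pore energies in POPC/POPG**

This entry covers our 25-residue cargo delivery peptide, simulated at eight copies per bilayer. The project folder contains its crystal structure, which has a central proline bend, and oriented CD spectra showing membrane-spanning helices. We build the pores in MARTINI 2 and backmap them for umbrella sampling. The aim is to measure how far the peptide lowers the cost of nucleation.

Assign all 25 residues as helical, including the bend.

1. Override the crystal assignment before building. A hinge can trap U-shaped peptides for microseconds, raising the pore free energy by tens of kJ/mol.
2. Leave the atomistic peptides unrestrained, so that natural bending remains possible.
3. Count spanning and U-shaped copies before and after backmapping, because trapped shapes still give profiles that look converged.
4. When affordable, run a hinged version and report it separately. Findings differ among labs, so this default needs checking, and a lower energy alone proves nothing.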